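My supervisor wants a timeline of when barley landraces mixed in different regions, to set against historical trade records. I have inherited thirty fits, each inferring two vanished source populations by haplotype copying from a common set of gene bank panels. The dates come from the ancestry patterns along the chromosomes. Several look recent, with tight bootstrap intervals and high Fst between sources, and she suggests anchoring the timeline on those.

A rushed timeline could present falsely young dates as secure. Neither high source Fst nor tight intervals show that my panels distinguish the sources, and the dates depend on that.

I'll calculate Fst (F) from reconstructed sources a and b to every panel p, then rank fits by Rst, the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). For the lowest, I'll check whether one panel is nearest to both sources. Rst is only a rough warning, and evidence for the dating bias is slim, so I'll redate those fits independently before choosing anchors.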